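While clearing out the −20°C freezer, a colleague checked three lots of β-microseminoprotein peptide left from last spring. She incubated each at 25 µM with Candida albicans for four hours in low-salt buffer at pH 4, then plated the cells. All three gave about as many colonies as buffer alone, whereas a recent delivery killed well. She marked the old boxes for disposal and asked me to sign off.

I would hold on to those boxes. These peptides can go quiet in storage, probably by binding trace calcium, which acidic buffer does not reliably remove. An active new lot cannot rule that out. She should repeat the assay with each lot premixed with equimolar EDTA, 25 µM each, alongside EDTA alone. Percent killing is 100 × (1 − premix colonies / EDTA-only colonies). Lots that recover should be kept and labeled. Disposal is justified only after repeated failure, including with doubled EDTA, while fresh peptide kills and the matching EDTA controls do not.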